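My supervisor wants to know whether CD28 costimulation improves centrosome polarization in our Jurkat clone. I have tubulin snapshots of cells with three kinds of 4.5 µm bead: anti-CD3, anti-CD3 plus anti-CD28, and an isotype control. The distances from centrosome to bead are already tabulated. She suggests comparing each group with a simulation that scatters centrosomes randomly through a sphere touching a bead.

That simulation assumes the bead stays outside, yet Jurkat cells can be efficient engulfers of anti-CD3 beads. Geometry alone makes chance proximity several times likelier for an enclosed bead. Isotype beads cannot correct this, since they may be taken up less. I will therefore propose comparing the stimuli on flat coated coverslips, calling a cell polarized when xz and yz views put its centrosome centrally at the surface. Should she prefer primary cells with beads, I will measure engulfment in membrane-labeled stacks, score demonstrably external beads, and return to coverslips unless engulfment is rare.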